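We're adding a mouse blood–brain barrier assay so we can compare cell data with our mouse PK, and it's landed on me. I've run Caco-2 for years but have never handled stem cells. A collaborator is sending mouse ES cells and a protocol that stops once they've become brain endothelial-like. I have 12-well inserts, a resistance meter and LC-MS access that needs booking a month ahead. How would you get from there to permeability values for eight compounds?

I'd treat it as a Caco-2 assay with a leakier, shorter-lived monolayer, and allow about three months. Ask your collaborator for already differentiated cells or a few days' training, since differentiation is the hardest part.

- Bank early-passage ES cells first, feed daily and split before colonies merge.
- Coat 0.4 or 1 µm inserts with collagen IV (80 µg/mL) and fibronectin (20 µg/mL). Seed 1 million differentiated cells per cm², with 0.5 mL above and 1.5 mL below. Feed daily, maintaining 10 µM retinoic acid.
- Measure resistance daily to find your line's plateau, usually within days 5 to 10. These cells tighten slowly, so the two-day human iPSC schedule risks leak that hides differences between compounds. Aim for about 300 Ω·cm² or more after blank subtraction, confirm with Lucifer yellow and claudin-5 staining, and try hydrocortisone or astrocytes if it stays leaky. Book LC-MS once this works, planning transport around day 7 or 8.
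- Dose triplicates at 1 to 5 µM in HBSS/HEPES, pH 7.4, sampling at 15, 30, 60 and 90 minutes with shaking. Include atenolol, propranolol and digoxin with and without a P-gp inhibitor, running both directions for efflux.
- Calculate Papp and recovery as usual, correcting for coated cell-free inserts. Repeat across three differentiations, freezing samples for one LC-MS session.

Compare permeability with brain uptake rate, and efflux ratio with unbound brain-to-plasma ratio. If the barrier won't tighten, use primary mouse brain endothelium, or MDCK cells expressing mouse Mdr1a if efflux is the main question.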